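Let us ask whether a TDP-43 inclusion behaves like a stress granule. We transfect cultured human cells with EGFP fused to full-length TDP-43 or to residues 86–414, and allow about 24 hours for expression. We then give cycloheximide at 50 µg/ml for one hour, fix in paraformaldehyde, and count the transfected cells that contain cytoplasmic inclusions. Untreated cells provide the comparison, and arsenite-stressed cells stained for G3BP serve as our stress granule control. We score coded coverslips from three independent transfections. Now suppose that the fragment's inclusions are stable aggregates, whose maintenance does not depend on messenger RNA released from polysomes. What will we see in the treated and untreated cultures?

The count responds to EGFP concentrated in cytoplasmic spots, whatever holds them together. Cycloheximide stalls ribosomes on messenger RNA, starving stress granules of the free RNA with which they continually exchange, so the granules shrink or dissolve. An aggregate maintained by protein contacts has no such dependence.

Cycloheximide also stops production of the fragment, which could lower the count for a different reason. However, one hour is only about 4% of the expression period, and inclusions would have to disappear entirely for a cell to change category. Stable aggregates will not do so in appreciable numbers. Some diffuse fluorescence may be lost, and a few new inclusions may fail to form, but both effects should be small. Existing EGFP remains fluorescent after the drug and fixation.

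An unchanged count would also be seen if the drug had not worked. The dose is ample for blocking translation in human cells, so this is unlikely, and arsenite-stressed cells examined with and without cycloheximide show its action directly. Had the inclusions been ordinary stress granules, their count should have fallen too. Genuine granules induced by transfection could be mixed in with the aggregates, but they would have to be the only foci in many cells to cause a large drop, and G3BP staining would help identify them.

The fragment, which has lost part of its nuclear localisation signal, should therefore give cytoplasmic inclusions in about the same proportion of transfected cells with and without cycloheximide. Full-length TDP-43 should remain mainly nuclear, with few inclusions in either condition. Arsenite should produce abundant G3BP granules, which will be markedly reduced where cycloheximide is also given. That contrast shows that the fragment's inclusions do not behave like dynamic stress granules, although it does not reveal how they first formed.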